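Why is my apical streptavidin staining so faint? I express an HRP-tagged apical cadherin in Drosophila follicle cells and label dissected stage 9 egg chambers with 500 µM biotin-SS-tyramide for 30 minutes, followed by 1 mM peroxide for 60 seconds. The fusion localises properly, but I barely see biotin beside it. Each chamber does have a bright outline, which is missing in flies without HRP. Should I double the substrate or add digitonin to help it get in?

Try less substrate first. That outline is probably basement membrane labelled by your apical enzyme. The working explanation, still unproven, is that radicals saturate their immediate surroundings and then diffuse to matrix with plenty of reactive residues. Flies without HRP make no such radicals, so their blank staining says nothing about distance.

Run parallel tubes at 500, 50, 40, 20 and 10 µM with your current timing and peroxide. Co-stain the cadherin, take cross-sections and measure the gap between its peak and the biotin peak. Score individual cells using R = (apical biotin − background) / (basement membrane biotin − background). Use the dose that closes the gap and gives high R with dependable signal. Expect to need roughly 10–20 µM, though your construct may differ. Stopping the reaction at 15 seconds is another option.

To check the outline's identity, treat labelled, fixed chambers with 0.05% collagenase for 30 minutes. Matrix signal should disappear, and higher laser power may reveal local labelling. Redo the dilutions if you move to whole ovaries or a bait in another compartment.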